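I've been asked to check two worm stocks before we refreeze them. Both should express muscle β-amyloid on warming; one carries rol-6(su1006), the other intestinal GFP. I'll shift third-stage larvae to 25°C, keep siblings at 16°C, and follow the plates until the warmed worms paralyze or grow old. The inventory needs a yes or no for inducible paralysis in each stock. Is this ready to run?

I have differently labelled strains going through one assay, and anything the labels do could get mistaken for a difference between the transgenes. That does happen with this pairing. Rollers, odd gait notwithstanding, paralyze later than GFP strains with the same construct, though no one has established why. If I were ranking toxicity, I'd need a shared marker, or the Roller would look protected.

But the delay can only mislead me if my answer depends on relative timing. Each stock is judged against its own cool siblings, and I have no early cutoff for a slow strain to miss. The Rollers may well go down later and still earn the same yes.

I'll run it as written, and pass each stock whose warmed worms paralyze while their siblings keep moving.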